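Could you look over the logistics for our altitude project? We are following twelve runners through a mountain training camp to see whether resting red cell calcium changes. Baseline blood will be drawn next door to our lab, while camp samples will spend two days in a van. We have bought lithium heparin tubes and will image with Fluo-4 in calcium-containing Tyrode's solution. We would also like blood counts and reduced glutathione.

Change the tubes and chill the load, or the van could create your altitude effect. Red cells kept warm in heparin run short of energy and admit more calcium once they reach your Tyrode's.

1. At both locations, draw to the fill line in citrate-phosphate-dextrose-adenine (CPDA) and cool straight away to 4°C. Keep tubes off the ice packs. Citrate's calcium binding hardly affects the later baseline, and the added fuel offers backup if the box warms.
2. Rehearse before camp, since support for this approach is slim and other groups report mixed outcomes. Measure each volunteer fresh, then daily for three days of cold storage with periodic shaking. Express readings relative to fresh, and ship only if the drift is much smaller than your expected change.
3. Put blood from a healthy non-runner, treated identically, in every box, and test all tubes for hemolysis.
4. Include glucose and calcium during washing and loading. Find when any initial calcium surge settles, and always image then.

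Take separate chilled EDTA for counts, because CPDA lowers hematocrit. Assay glutathione at camp, as roughly a third disappears within a day even when refrigerated.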